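When responsive and unresponsive things share one score, a large specific effect comes out looking small. A virus resistance gene, for example, may greatly reduce a plant's yellowing while leaving its leaves curled. Curling then dominates the overall severity grade, and the protection is underrated until each symptom is graded separately.

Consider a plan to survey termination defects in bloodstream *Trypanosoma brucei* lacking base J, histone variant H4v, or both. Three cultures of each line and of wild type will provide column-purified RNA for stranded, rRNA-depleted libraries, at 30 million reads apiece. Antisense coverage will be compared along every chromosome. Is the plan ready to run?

Antisense coverage is itself an overall grade, adding together RNAs that need not move together. After J loss, polyadenylated antisense responds, like the yellowing, while a much larger background probably persists, like the curling. Depleted libraries hold 10–100 times more wild-type antisense than poly(A) libraries and show almost none of the local J-dependent peaks. The survey would credit H4v and wrongly find J dispensable.

Simply changing preparations would lose the other result, because the broad rise after H4v loss, up to about twofold, barely appears in poly(A) libraries. The plan needs both. Divide every RNA sample between a stranded oligo(dT) library and a stranded, random-primed, depleted library. Convert counts to reads per million mapped reads and plot mutant-to-wild-type ratios for each preparation against unit boundaries. Use the J-null line as the poly(A) positive control and the H4v knockout as the depletion control.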